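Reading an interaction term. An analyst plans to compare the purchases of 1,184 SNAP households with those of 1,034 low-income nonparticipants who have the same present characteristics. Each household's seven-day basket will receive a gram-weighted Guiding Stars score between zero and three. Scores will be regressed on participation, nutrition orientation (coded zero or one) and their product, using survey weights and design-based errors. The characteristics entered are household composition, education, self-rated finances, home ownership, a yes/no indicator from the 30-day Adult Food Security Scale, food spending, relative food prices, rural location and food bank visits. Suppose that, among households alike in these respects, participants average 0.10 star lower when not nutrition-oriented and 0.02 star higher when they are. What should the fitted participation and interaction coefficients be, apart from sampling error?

I start with what each term represents. With orientation coded zero or one, the participation coefficient is the adjusted participant difference among households that are not nutrition-oriented. The interaction is how much that difference changes among oriented households, so it is 0.02 minus negative 0.10.

If the analysis ended in a wrong conclusion while its diagnostics looked fine, I would suspect the choice of covariates, which survey weights and design-based errors cannot vet. SNAP may reduce food insecurity and alter food spending, so adjusting for them could remove part of its effect or introduce selection bias. That could matter for estimating the programme's total causal effect. Here, though, the supposed differences are already defined among households alike in those very characteristics. The regression conditions on the same things as the supposition, so even a strong effect of SNAP on food security would not shift the expected coefficients. The yes/no indicator may leave differences in severity, but those are likewise already contained in the stated comparison.

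I therefore expect a participation coefficient of about −0.10 star and an interaction coefficient of about +0.12 star. Their sum, +0.02 star, is the participant difference among nutrition-oriented households. These are adjusted associations and need not equal the total effect of enrolling in SNAP.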